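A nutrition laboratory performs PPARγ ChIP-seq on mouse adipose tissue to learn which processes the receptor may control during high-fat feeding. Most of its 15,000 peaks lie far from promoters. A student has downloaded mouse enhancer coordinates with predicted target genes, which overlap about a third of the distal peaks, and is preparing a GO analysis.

**1. How should distal peaks be assigned?**

Use catalog targets where available and the nearest transcription start site everywhere else. Then test enrichment, adjusting for each gene's assigned sequence length.

**2. Why not discard unlinked peaks, or widen enhancers to capture more?**

Catalogs are incomplete, so discarding peaks loses real signal and cancels the advantage over proximity alone. Widening enhancers to 1 kb more often harms than helps.

**3. Is this established for mice?**

The support comes from human data. Check whether it recovers PPARγ's known processes better than proximity alone without adding unrelated terms.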